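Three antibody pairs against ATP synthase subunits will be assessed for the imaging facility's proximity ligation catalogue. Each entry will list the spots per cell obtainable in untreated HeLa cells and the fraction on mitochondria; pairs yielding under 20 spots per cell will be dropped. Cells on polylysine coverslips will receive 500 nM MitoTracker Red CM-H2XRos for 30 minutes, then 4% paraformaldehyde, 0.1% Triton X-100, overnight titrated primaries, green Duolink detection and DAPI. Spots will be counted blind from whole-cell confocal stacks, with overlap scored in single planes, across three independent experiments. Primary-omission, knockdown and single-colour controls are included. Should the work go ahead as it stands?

The catalogue will report an absolute yield and apply a fixed cutoff, so anything that depresses counts throughout the experiment matters. Access to the inner membrane is one candidate, but paraformaldehyde followed by Triton ordinarily permits ATP synthase staining, and any limitation is one that facility users would share. Merging of spots on crowded mitochondria could cause undercounting, although chiefly at yields well above 20. Red signal leaking into the green channel is covered by the single-colour controls, and scoring overlap in single planes avoids the false coincidences of projections.

A less comfortable point is that the entries describe untreated cells, whereas the counted cells will all have been loaded with MitoTracker. Once oxidised, this dye is concentrated by the membrane potential far above its 500 nM bath level, and its chloromethyl group attaches it to thiols, including those of proteins. It therefore accumulates and reacts in precisely the compartment holding the targets. It could alter epitopes or disturb respiration and inner membrane organisation before fixation. The concentration is within the customary range for outlining mitochondria, but a good outline does not establish that ligation yield is preserved. Because each spot requires two antibodies bound close together, modest losses at each epitope would compound, and could differ between pairs.

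The listed controls would not reveal this as they are being used. Primary omission and knockdown establish specificity, which can remain excellent while yield falls. Green-only coverslips lack the dye, but serve only to check spectral separation. A useful pair could thus be dropped, or listed with a misleading count.

The work should proceed with one amendment: extend the green-only coverslips to every pair in each experiment, and take spots per cell and the cutoff decision from those, keeping the dye-loaded coverslips for mitochondrial fraction. Substantial suppression is a plausible risk rather than an expected result, but this inexpensive change makes the entries valid either way.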